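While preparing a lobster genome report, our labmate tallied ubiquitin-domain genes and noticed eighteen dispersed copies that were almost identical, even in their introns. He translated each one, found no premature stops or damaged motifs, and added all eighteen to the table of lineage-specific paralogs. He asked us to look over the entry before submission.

Those eighteen could be one gene riding in a large, repeatedly integrated DNA virus, whose genes can also have introns and intact motifs. He should align the flanks, extend any shared sequence to its ends, and search that unit for viral polymerase, capsid and envelope genes. Dividing its total nonoverlapping matched length in the assembly by its own length estimates its copy number. A result near eighteen would suggest that the unit explains the expansion. Every gene confirmed inside a viral copy should then be listed separately from the lobster's paralogs.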